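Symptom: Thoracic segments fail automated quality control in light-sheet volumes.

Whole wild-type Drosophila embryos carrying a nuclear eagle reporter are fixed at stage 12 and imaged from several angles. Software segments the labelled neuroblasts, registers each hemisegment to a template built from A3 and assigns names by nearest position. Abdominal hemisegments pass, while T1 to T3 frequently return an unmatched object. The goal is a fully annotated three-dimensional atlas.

The usual fix is to merge nearby objects or keep the four brightest, but that removes a real cell. An abdominal template has four Eagle-positive progenitors, counting the NB6-4 glioblast, whereas a thoracic hemisegment has five. The extra neuroblast, tentatively NB3-4, lands on the template's NB3-3 position and takes its name. The true NB3-3, one place lateral, may be the object being rejected.

Acquire Msh and Engrailed channels alongside the reporter, with Deadpan if possible to exclude progeny. Have the software classify by markers before using distance. It should first set aside Engrailed-positive NB6-4 and NB7-3, then call the remaining Msh-negative cell NB3-3. Of the Msh-positive cells, the immediately medial one is NB3-4 and the anterolateral one is NB2-4.

Build a separate thoracic template, expecting thirty cells across both sides of T1 to T3, and flag counts of four for inspection. Do not force five, since it is unknown how consistently all are detectable. Estimate that from hand-scored volumes, and do not reuse this template for later stages or Hox mutants.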